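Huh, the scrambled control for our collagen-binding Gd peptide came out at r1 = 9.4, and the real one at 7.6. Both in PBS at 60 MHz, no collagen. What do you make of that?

My first bet is an error in the concentration of one stock. With the same composition and chelate, the two should have similar r1 without collagen, and a 24% gap is more than I'd expect from scrambling alone. If you made them up by weight, different amounts of water and counterion in the powders could easily explain it, as could incomplete Gd loading. Measure Gd in both stocks by ICP after acid digestion, then recalculate. The Evans NMR method is a good same-day alternative if you have a stock of a few millimolar.

If the concentrations already came from ICP, self-association is next. Even short, hydrophilic peptides can associate, and scrambling can encourage it by bringing hydrophobic residues together. The aggregates tumble more slowly and relax water better. Spin both samples hard and run fresh dilutions from about 0.02 to 2 mM, solubility permitting, with a PBS blank and matched temperatures. Calculate r1 at each concentration as (1/T1 − 1/T1 of the blank)/[Gd], because a single slope can hide the change. Replicate the blank and the most dilute samples, where small errors can fake a trend. An r1 that falls on dilution points to aggregation, which DLS can help confirm. In that case, compare the two at the dilute end and quote each r1 with its concentration. Work below the concentration where aggregation starts, or choose another scramble if only the control does it.

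Unchelated Gd is less likely to raise r1 in PBS, because phosphate precipitates it, but it could lower the real probe's apparent value by counting in the ICP while contributing little relaxation. Test phosphate-free stocks with xylenol orange, and repurify if either is positive. LC-MS will show whether both peptides are intact and carry the same number of Gd ions.

If all that checks out, the difference is probably real, reflecting how freely the chelate moves in each peptide, and the control is still usable. These numbers say nothing against your targeting, since there was no collagen to bind. For that, incubate each with insoluble collagen, spin it down and measure the Gd left in the supernatant, with collagen-free tubes alongside. For imaging, dose both at equal Gd and report both relaxivities. A control with higher r1 makes any extra enhancement from the real probe more convincing.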